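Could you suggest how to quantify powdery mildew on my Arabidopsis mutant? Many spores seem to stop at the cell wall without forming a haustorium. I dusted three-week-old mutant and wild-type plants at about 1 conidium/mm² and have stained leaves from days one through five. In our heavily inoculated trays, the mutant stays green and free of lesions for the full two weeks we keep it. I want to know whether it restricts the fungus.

Most people would count conidiophores per isolated colony on day five, and here that is right. This assay can miss resistance associated with late, infection-induced necrosis, because sparse inoculation can delay lesions until after harvest. Such mutants need about 100 conidia/mm² and counts per area on day seven. Yours stays green even under heavy infection, so go ahead with your slides. Score the fraction of germinated spores forming haustoria, hyphal length through day four, and conidiophores per colony on day five. Treat plants as replicates and repeat the inoculation independently.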